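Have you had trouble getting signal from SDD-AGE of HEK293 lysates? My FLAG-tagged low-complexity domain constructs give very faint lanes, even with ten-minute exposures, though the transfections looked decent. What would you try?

Faint lanes most often mean too little protein reaching the membrane, but many low-complexity assemblies also dissolve in 2% SDS, leaving a diffuse monomer spot that is hard to see. I'd work through it in this order:

1. Run boiled total lysate, supernatant and pellet on an ordinary FLAG western. A weak total points to expression, a strong pellet to clearing losses, and a strong supernatant to transfer or detection.
2. If expression is low, harvest at 48 hours, lyse in a small volume with protease inhibitors and load 50 to 100 µg.
3. If it pellets, treat with Benzonase, sonicate briefly and clear at only 500 to 1,000 g.
4. For transfer, use a thin gel and blot overnight by capillary action onto nitrocellulose in TBS. Check with Ponceau, and make sure the towels can't touch the wick.
5. Test detection by dotting lysate dilutions, using anti-FLAG at about 1:1,000, fresh secondary and a high-sensitivity substrate.

On the next gel, compare 0.1%, 0.5% and 2% SDS without heating, ideally beside a FLAG-tagged amyloid control such as expanded huntingtin exon 1. If the control smears and yours gives only monomer, your assemblies are probably SDS-sensitive, and native PAGE, crosslinking or sedimentation will suit them better.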